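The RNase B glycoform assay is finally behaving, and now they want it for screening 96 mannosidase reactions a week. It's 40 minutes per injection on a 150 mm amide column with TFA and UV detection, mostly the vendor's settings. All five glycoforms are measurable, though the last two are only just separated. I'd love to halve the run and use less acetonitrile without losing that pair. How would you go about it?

I'd keep the column and cut the time when nothing useful elutes. Vendor gradients are usually generous, and shortening the run at the same flow saves acetonitrile too.

Work out the compositions at which Man5 and Man9 elute, allowing for dwell and column volume. Keep your initial conditions for loading, step to about two percentage points more acetonitrile than Man5 needs, and use the present slope until Man9 is out. Follow with a two-minute wash, then shorten re-equilibration until retention starts to drift and add a little back. Leave temperature and TFA alone, and keep aqueous injections to about 1 µL on a 2.1 mm column.

If that doesn't reach 20 minutes, raise the flow during washing and equilibration as pressure allows. A shorter column is my last choice, since 100 mm costs nearly a fifth of your resolution unless the particles are smaller. If yours is 4.6 mm wide, moving to 2.1 mm cuts solvent by about 80%, provided the LC has low dispersion.

Test six consecutive injections of undigested RNase B and a partial digest in reaction buffer, checking the last pair and area percentages against the original method. Quench the reactions so they don't continue in the autosampler, and check that they remain stable for the 32 hours a plate will take.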